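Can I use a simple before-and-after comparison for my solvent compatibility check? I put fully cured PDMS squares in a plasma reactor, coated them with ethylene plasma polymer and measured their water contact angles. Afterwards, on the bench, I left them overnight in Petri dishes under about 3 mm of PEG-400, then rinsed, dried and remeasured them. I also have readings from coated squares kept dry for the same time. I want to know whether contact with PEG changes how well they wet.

Yes, that comparison is suitable. Average the spots on each square, subtract its initial angle from its final angle, and compare those changes between soaked and dry squares. Report the difference with a confidence interval. If several squares shared a bath, average them and treat the dish as the replicate.

You may come across warnings that PEG must be only 20–30 μm deep when working with plasma and PDMS. They apply when the plasma forms a skin on the liquid itself and silicone is then cast onto that skin. With more than about 50 μm beneath it, the skin tends to be incomplete or to give way, probably for lack of support from the dish floor.

Your coating went straight onto cured silicone, and the PEG arrived afterwards. No floating film ever had to bear a load, so 3 mm is fine. You only need enough to keep the squares covered.

Do keep the dry controls in the analysis, since plasma-treated silicone can lose wettability with time alone. Leftover PEG can lower angles, so check that a second rinse leaves the readings unchanged.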